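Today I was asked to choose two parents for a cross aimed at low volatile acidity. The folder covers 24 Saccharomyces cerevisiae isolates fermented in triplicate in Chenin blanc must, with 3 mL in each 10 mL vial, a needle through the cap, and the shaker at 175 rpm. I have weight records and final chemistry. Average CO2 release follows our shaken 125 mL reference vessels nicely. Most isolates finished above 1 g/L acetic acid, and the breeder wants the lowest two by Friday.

A cross commits months to this ranking, and so much acetic acid across the panel makes me suspect the vials. Shaking a 3 mL fill pushes acetic acid and acetaldehyde far beyond wine concentrations, probably through oxygen uptake, and it scatters replicates. Average CO2 curves can still follow larger shaken vessels, so that agreement clears nothing.

Could I just fill to 5 mL? With the shaker running, acetic acid would tend to be lowered instead, and repeatability would still suffer. I need 5 mL standing still.

Labs disagree on this, so I will first run four isolates with six replicates, both static and under the old conditions. For each trait, I will calculate CV = 100 × SD / mean within isolates, average across them, and total kinetics and metabolites separately. I want the lowest totals, with roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.

Then I will rescreen all 24, confirm that sugar is below 1.5 g/L, and choose parents. Friday will have to slip.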